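A monocytic suppressor cell from a mouse tumor often gives under 100 picoamperes of proton current. Slight electrical leak distorts so small a signal, and acceptance standards suited to large currents would probably exclude many valid recordings.

In plant genomics, short regulatory reading frames look like annotation errors when found joined to the main coding sequence. Rejecting every such candidate loses true regulators whose genes also make joined transcripts.

Both rules describe a typical positive, so their mistakes fall on one atypical class.

**Apply it**

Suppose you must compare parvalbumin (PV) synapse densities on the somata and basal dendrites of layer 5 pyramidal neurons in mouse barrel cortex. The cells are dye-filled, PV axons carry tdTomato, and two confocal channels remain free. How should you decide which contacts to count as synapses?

Any required marker could exclude a class of real synapses. Consider the customary choice, the scaffold protein gephyrin.

| Candidate | Requirement | Real cases at risk |
|---|---|---|
| Recording | Large, undistorted current | Small cells |
| Reading frame | Never joined | Regulators with joined variants |
| PV contact | Visible gephyrin | Scaffold-poor synapses |

Analogy cannot tell you where those synapses sit. In this cortex, they make up a fifth to a third of somatic PV synapses and about a tenth of dendritic ones, so requiring gephyrin lowers the soma-to-dendrite ratio by roughly 10–25%.

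**What to do**

- Give the free channels to VGAT, a presynaptic marker, and GABA-A receptor α1.
- Count VGAT-positive PV contacts within 0.15 µm of a receptor punctum on the cell.
- Estimate chance matches by shifting the receptor channel, and subtract them.
- Measure each compartment's detection rate independently, ideally by electron microscopy, and divide its count by that rate.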